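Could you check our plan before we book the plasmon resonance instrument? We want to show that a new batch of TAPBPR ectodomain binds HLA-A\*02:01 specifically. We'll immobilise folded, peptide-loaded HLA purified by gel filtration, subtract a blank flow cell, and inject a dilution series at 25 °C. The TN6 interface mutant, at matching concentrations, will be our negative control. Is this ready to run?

Most people would ask about sticking to the chip, but your blank cell accounts for that.

I paused instead over using a slightly altered protein as zero. Such proteins can retain activities that become substantial when they are plentiful and have a suitable target. Overexpressed full-length TN6, for instance, restores surface HLA-A\*02:01 in tapasin-knockout cells, probably by chaperoning nascent molecules. That assay distinguishes it from wild type once both have an anchor that lets them reach the surface.

Your chip, however, carries purified HLA that has already folded, so there is no assembly for TN6 to assist. Binding to folded MHC-I is exactly what this mutant loses, and it is a suitable negative control in vitro. Run both series as planned.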